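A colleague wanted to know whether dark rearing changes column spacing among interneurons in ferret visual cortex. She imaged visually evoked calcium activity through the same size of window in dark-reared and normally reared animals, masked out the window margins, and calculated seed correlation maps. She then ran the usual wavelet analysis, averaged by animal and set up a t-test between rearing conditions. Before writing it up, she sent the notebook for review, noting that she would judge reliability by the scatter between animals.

A quick reading of that t-test could announce wider columns in a group that has no detectable columns. When correlation is high everywhere, masking leaves a plateau, and the wavelet can fit its rim at a biologically plausible wavelength. Because her windows are alike, this artifact could also produce the small scatter she plans to trust.

The notebook needs another test first. She should pass a constant-valued map through each ferret's own mask and the unchanged analysis. If mean subtraction erases it, a smooth, nonperiodic decay with matched noise is a sensible replacement. Within each rearing condition, she should test measured against null wavelengths, paired by ferret, and show both alongside the confidence interval of their difference.

She should also confirm that patches repeat under broad filtering, and that clearly modular maps retain their spacing under the dark-reared masks.

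The rearing comparison concerns columns only if both groups are patchy and distinguishable from their nulls. If either fails, the supportable conclusion is that spacing could not be established in its evoked activity.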